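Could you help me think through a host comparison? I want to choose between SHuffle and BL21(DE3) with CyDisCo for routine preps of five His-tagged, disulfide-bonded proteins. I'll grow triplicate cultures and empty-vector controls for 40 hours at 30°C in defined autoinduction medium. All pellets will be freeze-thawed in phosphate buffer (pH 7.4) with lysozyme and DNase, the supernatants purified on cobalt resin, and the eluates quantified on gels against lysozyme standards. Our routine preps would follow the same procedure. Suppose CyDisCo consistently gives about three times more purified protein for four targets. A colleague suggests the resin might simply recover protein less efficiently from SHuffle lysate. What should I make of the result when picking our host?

A consistent threefold advantage for four of five targets makes CyDisCo the obvious choice for routine preps.

For your colleague's explanation to work, something in SHuffle lysate would have to cost you about two-thirds of the protein you would otherwise recover, across four different targets. Cobalt capture can suffer from chelators, strong reductants, low pH or a hidden tag, but you are putting the same tagged proteins, from two E. coli hosts grown in the same medium, onto the same resin in the same buffer. There is little reason to expect a difference that large. More decisively, your routine preps will use this very procedure. Any protein that SHuffle makes but the resin fails to capture would be lost in those preps too. Recovery would matter if you were claiming that CyDisCo cells synthesise three times as much, whereas your choice depends on how much reaches the eluate, which you are measuring directly.

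The result holds. Use BL21(DE3) with CyDisCo as your default, and choose the host for the fifth protein on its own yields.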